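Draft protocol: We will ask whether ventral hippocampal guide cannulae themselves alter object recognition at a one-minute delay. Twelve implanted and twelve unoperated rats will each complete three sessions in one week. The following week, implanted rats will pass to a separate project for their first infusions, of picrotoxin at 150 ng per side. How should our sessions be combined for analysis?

Comments: Only one group receives a drug, and side effects confined to one group can masquerade as a memory difference. This "subconvulsive" dose, like 100 ng, can cause seizure signs and reduce sampling even in unstressed rats. Results vary by laboratory, so the later project should check its dose.

To bias your comparison, though, the drug would have to act before or during testing. All your sessions end before the first infusion, so even frequent shakes could not change your answer. Analyse as usual.

1. Calculate (novel − familiar)/(novel + familiar) for each session.
2. Average the three values for each rat.
3. Compare the groups with twelve replicates apiece, reporting the difference and its confidence interval.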